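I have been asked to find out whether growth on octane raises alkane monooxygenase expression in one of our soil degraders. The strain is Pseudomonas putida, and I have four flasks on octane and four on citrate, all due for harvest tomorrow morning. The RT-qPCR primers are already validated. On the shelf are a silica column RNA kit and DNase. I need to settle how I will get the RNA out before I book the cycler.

Does an alkane degrader need special lysis? It would if it were Rhodococcus or Gordonia. Their mycolic acid envelopes resist routine treatment, so I would give them 40 mg/mL lysozyme at 37 °C for an hour, without detergent, before the column. But mine is Pseudomonas, a Gram-negative organism with thin peptidoglycan and no mycolic acids, and growing on octane does not change that. A long, warm digestion would only give its transcripts time to drift. I will follow the kit's ordinary Gram-negative protocol, treat with DNase and carry on to RT-qPCR.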